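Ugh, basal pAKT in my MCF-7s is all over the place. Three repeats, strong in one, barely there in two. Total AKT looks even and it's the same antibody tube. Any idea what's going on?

My best bet is that the cells were in different states at harvest. MCF-7s carry an activating PIK3CA mutation, but their basal pAKT is fairly modest and still responds strongly to insulin, IGF and serum. A recent feed can give you a strong band, while spent medium or a crowded dish can give very little. The strong repeat may well be the odd one out.

Seed the same number at a similar passage, harvest at about 70% confluence, and fix the time since the last feed, say 24 hours. Keep the serum lot and any insulin supplement constant. If basal means starved, rinse twice and give them 16 hours without serum or insulin.

Next most likely is phosphate loss during harvest, which leaves total AKT looking fine. Take one dish at a time straight onto ice, rinse with cold PBS, and lyse with freshly added phosphatase inhibitors. Include serine/threonine inhibitors such as fluoride and beta-glycerophosphate, since orthovanadate alone won't do. Boil in sample buffer that day and freeze aliquots.

If the repeats were on separate blots, detection could also vary, particularly if you reuse diluted antibody. Make it fresh in 5% BSA in TBST and incubate overnight at 4°C.

The quickest check is to run all three existing lysates on one gel. If they even out, it was the blotting. If they don't, take matched dishes and lyse one your usual way and another directly in hot SDS sample buffer. A much stronger signal in SDS, relative to total AKT, points to your lysis, while similar signals point back to culture conditions.

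Treat a third dish with 100 nM insulin for 10 minutes and keep aliquots as a positive control for every gel. If basal turns out to be consistently faint, load 30 to 40 µg and use a more sensitive substrate, with less of the control so it doesn't saturate.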